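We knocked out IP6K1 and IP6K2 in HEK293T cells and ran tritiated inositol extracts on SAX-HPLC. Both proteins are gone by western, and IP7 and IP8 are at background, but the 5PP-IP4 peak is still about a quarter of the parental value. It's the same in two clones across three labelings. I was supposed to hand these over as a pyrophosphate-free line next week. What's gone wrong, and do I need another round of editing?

Your knockout has probably worked, and I wouldn't edit again yet. Complete IP6K loss can remove most of the peak at the 5PP-IP4 position yet leave a remnant. With IP7 and IP8 gone in both clones, yours probably isn't 5PP-IP4. I'd consider these causes, in order:

- Another compound coelutes, possibly an IP5 isomer, though its identity is unproven. A shallower gradient with smaller fractions and an authentic standard may resolve it.
- IP5 tailing or baseline counts inflate the peak. Reintegrate your existing traces against a local baseline today. Keep the small, earlier peak of I(2,3,4,5,6)P5 or its enantiomer separate, since it can rise in the knockout and mask the fall.
- IP6K3 supplies some activity, although it should make IP7 too. Check by RT-qPCR, and consider editing only if knocking it down lowers the peak.

The most informative quick experiment is to treat neutralized extract with recombinant DIPP1, alongside a mock digest and a parental control. If parental IP7 disappears but your peak survives, it probably isn't a pyrophosphate. Without the enzyme, try heating in 1 M perchloric acid at 90 to 100 degrees for about 20 minutes, which preferentially cleaves pyrophosphates. If the peak disappears or the result is ambiguous, send unlabeled extract for CE-MS with standards.

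You can still hand the cells over next week, described as an IP6K1/2 double knockout with undetectable IP7 and IP8. Include the trace with the remnant marked as unidentified, and hold off on calling them pyrophosphate-free.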